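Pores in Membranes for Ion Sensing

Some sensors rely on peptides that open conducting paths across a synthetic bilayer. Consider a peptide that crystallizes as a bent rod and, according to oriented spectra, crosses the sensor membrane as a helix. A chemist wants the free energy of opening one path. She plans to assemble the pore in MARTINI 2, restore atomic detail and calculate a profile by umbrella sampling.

She should declare the whole peptide helical in the coarse-grained topology, leaving it free to bend once atomistic. Encoding the crystal's bend as a turn creates a hinge, which can trap U-shaped peptides in the pore. These outlast short atomistic runs and can raise the free energy by tens of kJ/mol, although the curve stops changing. A hinge belongs where evidence shows sharp bending within pores. Because findings differ among laboratories, test this rule in each new system by counting spanning and U-shaped peptides before and after backmapping.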